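Genotyping founder mice is supposed to ensure that a colony has only the intended eye disease. Standard tests on the slowly degenerating rd6 strain can nevertheless miss another mutation, rd10. Pups inheriting two copies lose their photoreceptors rapidly, exaggerating what rd6 does.

Tuberculosis researchers face a related surprise. Mice engineered with human antibody receptors can carry unusually few lung bacteria early in infection, without any treatment. Nobody knows why, but it may leave a protective antibody little room to show an effect. The shared pattern is a stock whose starting behaviour is assumed.

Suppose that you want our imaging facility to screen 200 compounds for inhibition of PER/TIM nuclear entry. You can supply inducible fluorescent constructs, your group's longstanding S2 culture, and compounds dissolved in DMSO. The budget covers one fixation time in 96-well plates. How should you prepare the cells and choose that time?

Your screen depends on how well the untreated stock performs. If entry is already poor, you could attribute a cellular defect to the clock proteins, much as rd6 is wrongly blamed. As with the low bacterial counts, there would also be little signal to reduce, so you could miss inhibitors.

Here there is a specific suspect. Importin α1 carries the complex inward, and some S2 sublines appear short of it. Before booking, pilot PER and TIM with either full-length importin α1 or empty vector, sampling from zero to eight hours and blind-scoring at least 100 cells per condition. If importin improves entry, include a fixed amount and fix where controls first plateau. Keep matched unsupplemented wells, since excess might conceal weak effects. Extra importin does not change period in flies, so confirm any clock claims in pacemaker neurons.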